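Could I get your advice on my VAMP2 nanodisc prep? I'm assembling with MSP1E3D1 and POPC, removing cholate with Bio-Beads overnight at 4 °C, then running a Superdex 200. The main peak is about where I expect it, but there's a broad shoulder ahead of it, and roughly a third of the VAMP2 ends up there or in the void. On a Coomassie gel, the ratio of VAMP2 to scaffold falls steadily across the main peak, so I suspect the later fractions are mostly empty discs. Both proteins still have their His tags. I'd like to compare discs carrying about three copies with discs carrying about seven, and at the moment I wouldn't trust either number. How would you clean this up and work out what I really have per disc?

I'd remove the His tag from the scaffold so that nickel resin selects only discs containing VAMP2, then measure each prep. The late fractions probably are poorly loaded or empty, while the shoulder and void suggest excess lipid or VAMP2 aggregating during detergent removal.

1. Cleave MSP1E3D1 with TEV before assembly, then pass it over nickel to remove uncut scaffold and His-tagged protease.

2. Run small assemblies at about 90, 110 and 130 POPC per scaffold, since VAMP2 displaces some lipid. Start with three or seven VAMP2 per two scaffolds and adjust after measuring recovery.

3. Spin the VAMP2 stock hard, keep cholate at about 15 to 25 mM, and incubate the mixture for an hour before adding Bio-Beads in portions. If empty discs also give a shoulder, lower the lipid. If only loaded discs do, try slower detergent removal or a more dilute assembly.

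4. Bind the discs to nickel, wash with 20 mM imidazole, elute with 300 mM, and run the Superdex. Pool narrowly, excluding the shoulder, and rerun a little to check that it stays one peak.

5. Run each pool beside dilution series of both purified proteins, quantified by A280, because they bind Coomassie differently. Copies per disc equals twice the molar ratio of VAMP2 to scaffold. Use three independent preps per condition.

That gives you a mean. With random loading, three copies means roughly 3 ± 1.7 and seven means 7 ± 2.6 (SD), so the populations will overlap. To see the spread, use single-molecule photobleaching of labeled VAMP2, correcting for labeling efficiency. It works well around three copies, but seven steps are hard to count. Mass photometry is a useful cross-check, although variable lipid content blurs 13 kDa increments.

If the scaffold cleaves poorly, put a Strep tag on VAMP2 and select with that. For the final comparison, match total VAMP2 in one experiment and disc concentration in another, to separate copy number from dose.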